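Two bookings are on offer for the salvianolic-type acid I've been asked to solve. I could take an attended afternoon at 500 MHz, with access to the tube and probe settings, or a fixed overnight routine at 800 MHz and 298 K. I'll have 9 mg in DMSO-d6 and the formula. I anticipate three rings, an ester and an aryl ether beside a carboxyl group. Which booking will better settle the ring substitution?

Either way, I'll be arguing from empty stretches of baseline. Those can conceal a nucleus whose line is broadened by interconversion between states. A stronger magnet needn't help with that, and can make it worse, whereas changing the conditions can alter the rate.

Interconversion is only the suspected cause here, but these acids can hide oxymethine and aromatic protons around such an ether. The overnight run might give me beautiful spectra in which a trisubstituted ring masquerades as tetrasubstituted.

I'll take the afternoon, since plain DMSO-d6 gives only a lower limit on C–H protons. After checking the first spectrum against the formula, I'll add a few microlitres of D2O and count again, looking for arrivals as the hydroxyls fade. If anything remains unaccounted for, I'll raise the probe to about 328 K for HSQC and HMBC before drawing the rings.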